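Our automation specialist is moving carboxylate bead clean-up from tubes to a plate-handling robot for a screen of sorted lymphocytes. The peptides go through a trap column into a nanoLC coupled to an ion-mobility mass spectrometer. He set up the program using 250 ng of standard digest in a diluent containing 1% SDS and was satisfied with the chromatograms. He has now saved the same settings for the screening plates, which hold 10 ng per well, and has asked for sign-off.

The screening wells contain twenty-five times less peptide than his standard, and SDS tolerance falls with input. Even 5% is workable at 250 ng, yet his 1% would probably erase three quarters of identifications at 10 ng.

Simply omitting it leaves the ordinary clean-up losses. Before bead addition, he should instead bring each well to 0.01–0.1% polyethylene glycol, using sizes 200, 400, 600, 3000, 4000 and 8000 in equal proportions. This can more than compensate for those losses. Since the benefit is unverified on this platform, sign-off should await triplicate 10 ng checks against unprocessed standard.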